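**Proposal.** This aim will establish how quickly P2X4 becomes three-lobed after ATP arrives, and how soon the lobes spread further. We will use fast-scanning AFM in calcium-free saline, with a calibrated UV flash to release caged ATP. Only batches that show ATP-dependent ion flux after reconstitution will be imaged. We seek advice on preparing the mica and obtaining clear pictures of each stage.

**Review.** Most readers will ask whether the protein survives purification, but the flux requirement already screens out dead batches. The open issue is that the method demands attachment while the question demands freedom to move. When mounting is optimised for picture quality, it tends to favour the strongest grip, which may hamper the very rearrangement being sought. An adhesive layer can also compete for the ligand.

The tempting choice here is poly-D-lysine, which keeps P2X4 beautifully still. On it, however, shape changes take about 1 mM ATP and minutes, probably owing to restricted subunits or sequestered nucleotide. The applicants could miss both stages, or report them as far slower than the seconds they take on a weakly binding surface. Buffer and ligand delivery may contribute to that gap.

I recommend adsorbing weakly and regaining sharpness in the analysis. Incubate freshly cleaved, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Adsorb protein for about 30 minutes and rinse gently, leaving at least ten separate particles per field. Add 200 µM caged ATP, take a baseline, and flash while scanning at two frames per second. Mobile particles are to be expected, and should be located in each frame, aligned, and averaged in groups of about ten from the same moment.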